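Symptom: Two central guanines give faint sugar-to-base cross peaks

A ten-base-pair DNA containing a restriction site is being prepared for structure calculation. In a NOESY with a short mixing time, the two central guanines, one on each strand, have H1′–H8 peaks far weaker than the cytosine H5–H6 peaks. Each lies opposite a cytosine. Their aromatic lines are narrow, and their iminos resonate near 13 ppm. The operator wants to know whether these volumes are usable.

**Likely cause.** This is the normal appearance of anti guanines. Their H1′ and H8 protons are about 3.7 Å apart, compared with roughly 2.5 Å for the cytosine reference, so expect around a tenth of its intensity.

**What to rule out.** Faint peaks become unreliable evidence for anti when guanines pair with each other. Such a mismatch can flip between syn–anti and anti–syn, broadening the peak that would reveal syn. These guanines both have cytosine partners, and their narrow lines and imino shifts agree with ordinary Watson–Crick pairing. There is no reason to order a methylated strand to trap an orientation.

**Action.** Use the volumes in the standard way.

1. Confirm each pair through the NOEs from the guanine imino to the cytosine amino protons.
2. Estimate distances with r = r(ref) × [I(ref)/I]^(1/6), using cytosine H5–H6 as the reference. Leave generous bounds for spin diffusion.
3. Apply anti glycosidic restraints and three Watson–Crick hydrogen bonds per pair.
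4. Run the calculation and review violations as you would for any other residue.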